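A hasty reader, seeing a small p-value, would take it as settled that tinnitus patients respond more strongly in a small auditory brain nucleus. Yet the difference can disappear when hand-drawn boundaries are replaced by an atlas. The reason is unknown, as is which is right. Confidence earned with one procedure need not survive a switch to its apparent equivalent, which brings me to your proposal.

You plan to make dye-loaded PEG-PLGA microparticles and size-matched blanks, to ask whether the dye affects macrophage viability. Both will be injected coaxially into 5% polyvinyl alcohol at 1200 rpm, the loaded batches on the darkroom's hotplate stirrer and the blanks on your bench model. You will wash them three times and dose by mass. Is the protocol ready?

Your size matching assumes that two devices are equivalent, and repeats on each separately do nothing to make them so. As the boundary can shape the imaging result, the stirrer can shape your particles. Equal masses would then contain different numbers and surface areas, and you might blame the dye for the cells' response to size.

Please revise it first. Different stirrer models at the same rpm can give mean diameters about a third apart, probably because they agitate differently, and I can't tell you which of yours would give the larger. Don't dismiss this because the implied speed error seems incredible. Carry your stirrer into the darkroom and make both kinds on it, with the same vessel, bar and needle. Prepare three batches of each, and measure at least 200 particles per batch before calling them matched.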